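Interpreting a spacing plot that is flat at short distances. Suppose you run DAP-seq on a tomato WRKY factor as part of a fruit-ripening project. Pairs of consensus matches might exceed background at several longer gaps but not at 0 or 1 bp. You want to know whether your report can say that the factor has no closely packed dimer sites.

Check before saying so. A consensus search cannot find a dimer with one half that prefers different bases. This happens in vitro at tight, outward-facing sites of the Arabidopsis MYB AtMYB2, which is a reason to look in another family without assuming the same behavior.

Derive whole-site matrices from SELEX with your full-length protein, letting both halves vary. Compare hits in real and shuffled peaks. Test any unusual half by changing its informative bases, which should remove most matches. Meanwhile, retain the longer-gap counts and describe the shortest gaps as undetermined.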